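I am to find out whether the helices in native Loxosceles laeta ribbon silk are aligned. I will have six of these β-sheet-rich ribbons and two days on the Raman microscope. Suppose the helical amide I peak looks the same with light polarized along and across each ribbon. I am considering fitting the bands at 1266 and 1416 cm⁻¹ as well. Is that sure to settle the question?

Ordinarily I would read an unpolarized amide I peak as random helices, but opposing contributions or particular tilts also give zero. In this silk, that peak can show no preference while other helix-associated bands are clearly polarized, so I would be claiming disorder without having established it.

Still, the answer is no. The extra bands can expose the ambiguity without resolving it. Aligned α- and 3₁-helices might cancel in amide I, where their calculated anisotropies are nearly equal and opposite. Alternatively, the helices might be largely unoriented, with aligned sheets, turns or side chains contributing to the other bands.

The check costs little, so I will do it as follows.

1. I will record 1150–1750 cm⁻¹ on every ribbon, with laser polarization and analyzer both parallel to it, then both perpendicular.
2. I will fit Gaussian–Lorentzian peaks, sharing positions, widths and shapes between polarizations. Amide I gets five, including 1658 cm⁻¹, and amide III starts with six.
3. I will calculate P = (I∥ − I⊥)/(I∥ + I⊥) from heights at 1658, 1266 and 1416 cm⁻¹. I cannot substitute 1241 cm⁻¹, which is also assigned to β-sheet.
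4. I will refit 15 times, randomizing starting positions and widths within ±5 cm⁻¹, heights within 10% and Lorentzian content over 0–100%.
5. I will check that most coil bands give P near zero and most sheet bands share a similar magnitude.
6. Since stability validates neither peak count nor assignments, I will vary the number and widths of neighboring peaks. Polarization that depends on those choices is inconclusive.

If 1658 cm⁻¹ proves clearly polarized after all, the ambiguity disappears. If all three bands are near zero, I will report no detectable helix alignment. If only the other two stay polarized, I will report orientation as unresolved and seek orientation-sensitive NMR or diffraction before claiming cancellation.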